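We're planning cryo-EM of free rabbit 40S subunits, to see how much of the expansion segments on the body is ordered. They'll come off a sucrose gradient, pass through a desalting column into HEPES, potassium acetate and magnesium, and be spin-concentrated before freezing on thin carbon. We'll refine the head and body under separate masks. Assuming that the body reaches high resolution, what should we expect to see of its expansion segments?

Most people would worry about head rotation blurring a 40S map, but your separate masks deal with that. I'd look instead at the point where a fragile assembly loses the solute it was purified in, just before meeting several unfamiliar surfaces. Something included for one purpose can be serving as a protectant too. Once it is gone, protruding parts may be disturbed with little effect on the reported resolution.

In your protocol that solute is sucrose. Free human 60S subunits can aggregate without it, and with too little they can show disordered peripheral rRNA around a 2 Å core, despite continuous carbon. It may limit harm at the concentrator membrane or air–water interface. I can only suspect that rabbit 40S behaves likewise. If it does, expect some clumping and expansion segments that fade early, leading you to underestimate how much is normally ordered.

To find out, split the pool and keep sucrose in one portion throughout. Skip its desalting step, dilute it once to about 12% sucrose, concentrate to roughly 2 µM, and dilute tenfold just before freezing to give 1.2%. Those figures are borrowed from 60S, so check contrast and aggregation at neighbouring concentrations. Then reconstruct both portions from the same number of particles and filter to about 6 Å. Truly mobile stretches should be weak in both, whereas any that appear only with sucrose were probably lost in preparation and shouldn't be reported as naturally disordered.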